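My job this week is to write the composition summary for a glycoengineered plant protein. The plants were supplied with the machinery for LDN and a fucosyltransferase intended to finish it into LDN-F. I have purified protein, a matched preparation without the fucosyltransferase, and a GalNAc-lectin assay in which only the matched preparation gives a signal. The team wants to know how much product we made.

What would fail to bind this lectin? LDN-F would, but so would any antenna with no GalNAc. Treating the lost signal as yield would count both.

I need to ask which enzyme was used. Schistosome FucTD and FucTE favor LDN-F, while hybrid FucT9a also leaves a sizable pool of fucosylated terminal GlcNAc. Those expectations come from a single carrier and plant host, so ours needs its own measurement.

An anti-LDN-F blot beside the matched control will show whether the motif is present. Even a minor motif can stain well, so amounts must come from spectra. I will free the glycans with PNGase A and measure them before and after a joint β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest. The control should lose its antennae entirely. Survival alone will not identify LDN-F, because fucosylated GlcNAc survives too. After allowing for core fucose and xylose, I can separate them by the 203 Da of GalNAc.

Each gets its own line, estimated as its intensity over all glycan intensity in the digest. If I cannot get spectra, my summary stays qualitative.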